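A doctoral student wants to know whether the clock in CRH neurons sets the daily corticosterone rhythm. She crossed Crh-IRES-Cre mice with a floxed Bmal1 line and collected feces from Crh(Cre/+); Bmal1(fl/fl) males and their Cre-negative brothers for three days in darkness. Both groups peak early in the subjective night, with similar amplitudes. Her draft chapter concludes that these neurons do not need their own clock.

**1. Does her conclusion follow?**

It does not. One copy of this driver can leave BMAL1 protein in paraventricular CRH neurons, presumably through incomplete recombination. Corticosterone then stays rhythmic because the clock was never removed.

**2. Which animals should she breed?**

She should intercross Crh(Cre/+); Bmal1(fl/fl) mice and use the quarter that are Crh(Cre/Cre) as knockouts, with littermates as controls. Genotyping must detect both wild-type and knock-in Crh alleles, because a Cre band cannot count copies. She also needs Crh(Cre/Cre); Bmal1(+/+) mice. These test for side effects of the homozygous insertion, and if they are abnormal, she should abandon homozygosity.

**3. How will she know it worked?**

Evidence is limited and labs' results are mixed, so she should co-stain CRH and BMAL1 in one-copy and two-copy mice before expanding the colony. Intraventricular colchicine 24 hours before perfusion reveals the cell bodies. BMAL1 should disappear from knockout CRH neurons but persist in their neighbors and the suprachiasmatic nucleus. She can then repeat the collections, expecting roughly halved amplitude and scattered peak times.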